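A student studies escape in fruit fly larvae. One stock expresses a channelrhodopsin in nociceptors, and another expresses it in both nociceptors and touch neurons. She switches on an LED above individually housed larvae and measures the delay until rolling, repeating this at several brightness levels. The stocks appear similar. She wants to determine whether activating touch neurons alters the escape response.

**What has she left untested?**

She has never changed how quickly the light rises. Sudden illumination synchronizes sensory firing and may conceal differences between stocks, so she needs gradual stimulation alongside pulses.

**How should she collect and analyze the new data?**

She should use I(t) = Imax × t/T, initially with T = 15 s and a peak that makes the faster stock roll after about 1–2 s. Every larva receives that ramp at least seven times, ending at rolling, with pulses counterbalanced and at least two minutes of recovery. Failures to roll are counted and censored at the cutoff. She should plot cumulative latencies by waveform, then compare each larva's ramp median and SD/mean between stocks. The second measure captures erratic responding that the median misses.

**How far can she trust a difference?**

The approach rests on limited mouse work, so she must pilot these settings in larvae. Opsin-negative controls need full ramps to reveal responses to heat or light itself. She should check for drift, and remember that opsin desensitization complicates interpretation. A difference would not prove inhibition by touch neurons.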